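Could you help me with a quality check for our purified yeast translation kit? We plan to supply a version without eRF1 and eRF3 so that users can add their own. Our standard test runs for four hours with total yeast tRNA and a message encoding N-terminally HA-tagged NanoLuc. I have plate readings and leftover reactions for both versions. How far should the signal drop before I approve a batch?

Base approval on protein size, because a good batch might barely dim. During long incubations, ribosomes lacking release factors can apparently read through stops and make active, lengthened enzyme.

Estimate the extension at 0.11 kDa per codon to the next in-frame stop or message end. Run both versions on an HA blot that resolves it, including RNase A-treated portions to exclude peptidyl-tRNA. Look for higher bands that survive digestion and disappear when the factors are supplied. This advice comes from a human system, and findings elsewhere vary, so validate it in yeast first.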